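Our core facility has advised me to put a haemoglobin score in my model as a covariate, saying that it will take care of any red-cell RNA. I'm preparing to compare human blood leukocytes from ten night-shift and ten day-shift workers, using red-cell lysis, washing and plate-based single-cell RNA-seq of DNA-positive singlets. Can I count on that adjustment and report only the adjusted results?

No. The covariate is a reasonable way to account for globin, but how much bias it removes has not been established. What is known from mouse blood is that globin can persist in a large minority of wells after such preparation, and that broad leukocyte types remain distinguishable when those wells are kept. That is good reason to measure it in your human samples.

Use HBA1, HBA2 and HBB, averaging their log(normalised counts per million + 1) within each well. Examine this score, the raw globin counts and their share of each library by donor, plate and shift. If globin is minor or confined to occasional wells, standard quality control suffices.

If it is prevalent and takes a substantial share, retain the positive wells with a definite leukocyte identity and adequate remaining depth. Present the adjusted and unadjusted shift effects side by side, and repeat the comparison in wells free of globin. Treat an effect seen in just one model as unresolved, and report those supported by all three analyses as your shift-associated changes.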